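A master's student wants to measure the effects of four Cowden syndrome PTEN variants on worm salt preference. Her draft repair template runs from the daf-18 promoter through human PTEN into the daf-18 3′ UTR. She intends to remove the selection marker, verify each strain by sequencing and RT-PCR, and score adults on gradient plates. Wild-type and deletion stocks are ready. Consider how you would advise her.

She should change the template to daf-18 promoter, GFP::T2A, in-frame PTEN with its stop codon and unc-54 3′ UTR, and keep the selection cassette behind it.

Question 1. Why is her draft risky even if both molecular checks pass?

Those checks establish correct DNA and the presence of RNA, but cannot establish adequate protein. With both native flanks, reference PTEN can behave like a deletion. She might then reject a protein that can rescue from one copy in the recommended arrangement.

Question 2. Could she change just the UTR?

That would be a gamble. The working allele also includes GFP::T2A and the cassette, and their separate contributions are unknown. Improved protein production is plausible but unconfirmed, and the evidence extends to no other gene.

Question 3. What must she see before interpreting the four variants?

The reference must stand clearly apart from a matched null, relative to variation among plates, with wild type assayed that same day. Partial rescue is acceptable. Inactive PTEN-G129E, built identically, should resemble the null.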